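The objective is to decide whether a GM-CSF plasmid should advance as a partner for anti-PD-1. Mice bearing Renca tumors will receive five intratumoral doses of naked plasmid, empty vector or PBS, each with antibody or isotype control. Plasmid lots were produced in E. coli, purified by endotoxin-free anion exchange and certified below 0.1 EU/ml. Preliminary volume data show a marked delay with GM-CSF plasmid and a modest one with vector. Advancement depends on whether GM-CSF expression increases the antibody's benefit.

**Rationale.** The lots will be repurified before the combination is tested. Kit-purified DNA can contain a bacterial immunostimulant that escapes endotoxin testing. As a hidden adjuvant, it could make the combination look better than it is, or it could obscure the transgene's contribution by making the control active. Subtracting the vector effect as CpG background would not correct for such interactions.

**Preparation.** Both plasmids will be processed identically with endotoxin-free reagents.

1. Triton X-114 is combined with ten volumes of TE (pH 8.0) and held at 4°C for six hours, then at 37°C overnight. The lower layer is retained and the turbid interface discarded. After three cycles, it is stored at 4°C.
2. DNA is diluted in TE to 0.8 mg/ml and brought to 0.3 M sodium acetate (pH 5.2).
3. It is vortexed with 0.03 volumes of detergent, iced for 15 minutes and warmed at 37°C for ten.
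4. Tubes are spun at 400 × g for two minutes, at room temperature to prevent remixing. The upper phase passes to a new tube, for three extractions in all.
5. DNA is precipitated with 0.7 volumes of room-temperature isopropanol, pelleted and washed in cold 70% ethanol. It is redissolved in TE over one to two days at 4°C, then diluted in PBS.

**Qualification.** Because this precaution has a narrow evidence base and endotoxin readings may be negative throughout, a pilot will compare PBS with unextracted and extracted vector from one lot, matched for dose and supercoiled fraction. Growth curves will be the endpoint, since survival may miss the artifact. A delay removed by extraction will be attributed to probable contamination. A persisting delay will prompt work on DNA sensing.

**Decision.** We will model log tumor volume over time, with random effects for mouse. The construct advances if anti-PD-1 reduces growth rate more with extracted GM-CSF plasmid than with extracted vector. Preliminary data will not be pooled with these results.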